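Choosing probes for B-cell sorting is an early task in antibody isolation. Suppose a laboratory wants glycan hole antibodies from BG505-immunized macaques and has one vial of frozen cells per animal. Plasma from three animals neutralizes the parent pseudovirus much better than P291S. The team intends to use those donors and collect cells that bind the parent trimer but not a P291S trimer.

Before thawing any cells, map each plasma against separate 241, 289 and 465 knock-ins together with C3/V4 mutants. P291S can block C3/V4 antibodies as well as hole antibodies, so using it to choose both donors and cells could repeat the same mistake twice. How often this happens is unknown.

The C3/V4 set should remove glycans 339, 363 and 392 individually and alter 357–360 and 396. With little plasma, keep 339, 357–360 and all three knock-ins. Express each ID50 as a percentage of the parent value, treating less than 50% as a loss, and run hole and broadly neutralizing controls.

Prefer donors that lose activity on S241N but retain it on most C3/V4 mutants. Sensitivity at 357–360 or 396 instead signals a C3-region response. This resembles guinea pig C3/V4 if it needs glycans 339/392 and tolerates S241N. It suggests C3/465, common in macaques, if T465N is the only damaging knock-in, although that test is not proven to separate the two.

Finally, check recovered Fabs by negative-stain microscopy, since S241N can also obstruct fusion-peptide antibodies.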